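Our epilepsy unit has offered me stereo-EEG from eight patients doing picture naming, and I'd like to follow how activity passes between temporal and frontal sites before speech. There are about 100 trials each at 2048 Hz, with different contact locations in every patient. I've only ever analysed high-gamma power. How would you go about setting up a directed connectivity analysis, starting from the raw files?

I'd build on your high-gamma work, using it to pick responsive sites, then running sliding-window Granger causality on their envelopes within each patient.

Localise contacts using the CT and MRI, and drop noisy channels, seizure-onset contacts and trials with spikes. Use bipolar pairs that share no contacts, remove line noise, and mark speech onset from the audio. Extract 70 to 150 Hz amplitude with minimal smoothing, downsample to about 100 Hz, and epoch around both picture and speech onset.

Plot onset latencies and lagged envelope correlations first. Then choose four to six sites per patient, subtract each site's trial average, and fit across trials in MVGC. Start with 200 ms windows, 20 ms steps and around five lags, checking order with BIC and inspecting residuals. End windows before speech begins. For questions about theta or beta, use spectral Granger on the voltage at 256 Hz instead.

Compare against baseline and about 1,000 trial shuffles, correcting across windows and pairs. Shuffle among trials with similar naming latencies, since shared timing can mimic coupling, and check that net direction flips with time reversal.

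Finally, summarise by region pair, with one value per patient and direction. Tabulate coverage before doing any of this, because only patients with responsive sites in both lobes count towards your sample.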